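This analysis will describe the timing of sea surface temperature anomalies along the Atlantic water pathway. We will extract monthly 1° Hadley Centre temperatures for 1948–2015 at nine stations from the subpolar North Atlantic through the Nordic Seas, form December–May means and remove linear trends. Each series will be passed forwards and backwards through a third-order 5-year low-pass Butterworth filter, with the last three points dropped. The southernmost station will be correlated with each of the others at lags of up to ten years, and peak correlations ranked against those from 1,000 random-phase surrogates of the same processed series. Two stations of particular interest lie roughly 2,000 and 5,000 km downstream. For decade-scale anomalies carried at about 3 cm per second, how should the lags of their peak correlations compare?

A speed of 3 cm per second is about 950 km per year, so an anomaly needs roughly 2.1 years to travel 2,000 km and 5.3 years to travel 5,000 km. Both times fit within the ten-year search, and their separation is about three times the annual sampling interval.

The main concern is that smoothing makes neighbouring years interdependent. About 65 annual values will contain roughly 15 to 25 independent ones, so chance correlations of around 0.4 are plausible, particularly after searching across lags. However, random-phase surrogates of the processed series retain the same autocorrelation. Ranking the observed peak against surrogate peaks found over the same lags therefore accounts for this.

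The filter could also matter if it removed or delayed the signal. With a five-year cutoff, it retains about 98 to 99% of the amplitude at a ten-year period, and the forward and backward passes cancel the phase shift. Edge effects involve only a few years and are reduced by the trimming. Broad correlation peaks may leave each lag uncertain by roughly a year, but erasing the expected ordering would take a relative shift of three years, which identical zero-phase filtering will not systematically produce.

A nearly periodic ten-year signal could make a five-year lag resemble a five-year lead if both directions were searched. Real anomalies are irregular, which tends to weaken such repeat peaks, and the progression through the intervening stations would identify the appropriate one.

The nearer station should therefore peak about two years after the southernmost station, and the farther one about five years after it. The farther lag should be roughly 2.5 times as long, a difference of about three years.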